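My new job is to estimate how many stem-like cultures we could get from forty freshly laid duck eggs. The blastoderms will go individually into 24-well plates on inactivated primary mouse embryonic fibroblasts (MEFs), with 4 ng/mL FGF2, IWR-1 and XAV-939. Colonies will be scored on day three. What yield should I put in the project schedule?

Any estimate assumes that helper cells proven with one animal will support another. Yet a living substrate can suit one partner and fail the next, and its broad category won't tell me which.

Here the helpers are MEFs, a mammalian habit. With chicken embryos in this medium, they give colonies only about a tenth of the time. I therefore suspect a poor duck yield, which we could misread as ducks being intractable. Since the cause is unknown, I can't transfer the number.

What I can use is that chicken cells do far better on the STO mouse line, with most embryos succeeding. Before promising a yield, I'll divide spare duck embryos between inactivated STO and MEFs, with both inhibitors and 4 ng/mL FGF2 throughout. Colony-forming embryos over embryos seeded should show whether ducks share the preference. Even on STO, I'll budget for only several passages.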